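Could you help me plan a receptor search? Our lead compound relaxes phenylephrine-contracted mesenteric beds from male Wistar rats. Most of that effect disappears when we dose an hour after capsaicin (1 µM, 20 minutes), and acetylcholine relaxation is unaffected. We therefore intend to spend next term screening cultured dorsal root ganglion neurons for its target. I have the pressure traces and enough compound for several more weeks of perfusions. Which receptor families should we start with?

First establish that neurons are the right cells to screen, because an endothelial target fits your traces too. Capsaicin releases calcitonin gene-related peptide (CGRP), which opens endothelial pannexin-1 channels and suppresses nitric oxide (NO) synthesis. At your dosing time, stimulated NO may be nearly absent. Acetylcholine would miss this, since prostanoids compensate and hyperpolarization survives. Waiting longer may not help, as NO synthase expression drops by three hours.

I would run the following, each with time-matched vehicle controls.

1. Measure NO-dependent relaxation in companion beds, because high potassium stimulates nerves. Start 10 µM indomethacin 15 minutes ahead and maintain it. Contract with 70 mM KCl, exchanged for equimolar sodium, then give 100 nM acetylcholine for one minute. Test before capsaicin and an hour afterwards.

2. Give the NO donor SNAP at 300 nM for two minutes. If it works while acetylcholine weakens, report an endothelial treatment effect and keep those beds in the analysis.

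3. Test your lead under phenylephrine, with and without 100 µM nitro-L-arginine for at least 45 minutes. Include indomethacin, since blockade past an hour also brings in prostanoids.

4. With both inhibitors and matched tone, calculate vehicle minus capsaicin percentage relaxation. This is your key number. A persistent difference favours nerves. Its disappearance leaves either NO loss or nerves and NO acting in series.

5. Seek agreement without capsaicin pretreatment. Use the antagonist CGRP(8–37) at 300 nM, or test seven days after applying 10% phenol to the superior mesenteric artery, against shams. Phenol injures sympathetic fibres too. Denervated beds should dilate to CGRP but not to capsaicin.

The underlying evidence comes from one laboratory, although in your preparation, and step 1 checks it in your hands. Commit to the neuronal screen if steps 4 and 5 both support nerves. If the lead needs NO and survives denervation, start with endothelial cells.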